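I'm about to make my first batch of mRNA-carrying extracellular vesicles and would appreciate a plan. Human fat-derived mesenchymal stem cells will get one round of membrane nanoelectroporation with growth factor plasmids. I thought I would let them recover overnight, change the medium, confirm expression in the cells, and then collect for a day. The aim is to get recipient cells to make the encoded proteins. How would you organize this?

Keep the overnight medium, because that is your product. In these cells, the mRNA in vesicles is highest around 8 h after poration and drops quickly afterward. Your medium change would discard the best material and leave you collecting poorly loaded vesicles.

The expression check would falsely reassure you, since the cells themselves hold plenty of transcript for more than a day. Counting particles would not catch the problem either. Release is greatest at around 12 h, and poration drives it up even with no plasmid present.

Book the poration for early evening, and have the purification equipment ready for the next morning. Straight after pulsing, give the cells α-MEM containing 2% exosome-depleted FBS and return them to 37 °C. The first 16 h take in both peaks and give vesicles that make protein in recipient cells.

At hour 16, take off all the medium, however productive the culture looks. Spin it for 30 min at 2000×g, then run tangential flow filtration and size exclusion at 4 °C.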